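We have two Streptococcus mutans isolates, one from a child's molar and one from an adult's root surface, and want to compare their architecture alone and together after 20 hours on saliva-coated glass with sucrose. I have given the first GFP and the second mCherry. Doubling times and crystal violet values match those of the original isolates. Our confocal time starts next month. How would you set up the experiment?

Use this month to make the molar isolate red and the root isolate green as well. An mCherry construct can turn one isolate's lawn into aggregates yet leave another unchanged, and your growth and biomass checks could miss that completely. How often this happens is unknown.

Before mixing anything, image the four tagged strains and both originals separately, using a common counterstain, on three independent occasions. Compare form, coverage, aggregate size and thickness. Pair only versions that match their originals within replicate variation, and use those same versions as your single-strain references.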